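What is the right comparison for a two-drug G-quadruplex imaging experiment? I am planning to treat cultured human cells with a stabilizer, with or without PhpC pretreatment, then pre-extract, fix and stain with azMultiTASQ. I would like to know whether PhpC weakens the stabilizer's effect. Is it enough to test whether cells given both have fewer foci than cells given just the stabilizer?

Each count in this assay comes from material that survives extraction, binds the probe and passes your detection threshold. In a cell given both drugs, that includes the resting foci, whatever PhpC contributes and whatever the stabilizer adds.

PhpC contributes a lot. Although it is a destabilizer, it raises cytoplasmic azMultiTASQ foci about four- to fivefold on its own, with a smaller, less certain increase in the nucleus. That is established for HeLa cells at 20 µM for around 5 h, and other lines or schedules need their own baseline measured. Your test cannot separate this contribution from a change in the stabilizer's effect, so do the following.

1. Prepare untreated, stabilizer-only, PhpC-only and combination samples. The PhpC-only sample is the essential addition.
2. Begin with 20 µM PhpC on live cells for 1 h, then add 2 µM pyridostatin or 20 nM QN-302 for another 4 h.
3. Process everything alike, hold thresholds constant, and score nucleus and cytoplasm separately.
4. Compare stabilizer-only with untreated, and the combination with PhpC-only. Give both the difference and the ratio for each pair.
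5. Repeat the four treatments with γH2AX immunostaining, raising pyridostatin to 10 µM for a strong response.

Expect a smaller stabilizer ratio after PhpC in HeLa cells, but do not take that as proof of unfolding, since a raised baseline lowers the ratio by arithmetic alone. It is also possible that PhpC gathers RNA into extraction-resistant granules, pushing counts toward a ceiling.

This is why step 5 matters. γH2AX reports DNA damage rather than folding, and in HeLa cells PhpC leaves its baseline alone while cutting the stabilizer-induced fold rise by about half. Seed two sets of four samples, one for each stain, and base your claim that PhpC weakens the stabilizer on the matched G-quadruplex comparisons together with the γH2AX response.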